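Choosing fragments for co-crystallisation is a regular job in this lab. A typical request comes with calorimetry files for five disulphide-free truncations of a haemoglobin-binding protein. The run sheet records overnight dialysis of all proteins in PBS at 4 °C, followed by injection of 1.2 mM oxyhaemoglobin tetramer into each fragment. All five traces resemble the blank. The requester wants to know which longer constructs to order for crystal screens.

1. Before ordering anything, dialyse fresh haemoglobin and fragments overnight at 4 °C in PBS containing newly added 1 mM β-mercaptoethanol (70 μL per litre). Unprotected millimolar oxyhaemoglobin can lose binding overnight, probably through oxidation, so the existing files could make you reject good fragments. Treating the old samples may not restore them.

2. Titrate about 1.3 mM tetramer into 130–200 μM fragment in 2 μL steps at 25 °C. Subtract a complete run into dialysate, because tetramers produce a heat signal as they dissociate.

3. Test an established binder with both haemoglobin batches. This precaution rests on a single receptor system, and binding to the protected batch alone shows that it matters in yours.

4. Retest remaining negatives at another temperature and then by pull-down or NMR, since binding can occur with little measurable heat.

5. Take the shortest well-behaved fragment that retains good affinity into crystal screens. Order longer constructs only if the repeats justify them, because boundaries drawn from damaged samples may be wrong.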